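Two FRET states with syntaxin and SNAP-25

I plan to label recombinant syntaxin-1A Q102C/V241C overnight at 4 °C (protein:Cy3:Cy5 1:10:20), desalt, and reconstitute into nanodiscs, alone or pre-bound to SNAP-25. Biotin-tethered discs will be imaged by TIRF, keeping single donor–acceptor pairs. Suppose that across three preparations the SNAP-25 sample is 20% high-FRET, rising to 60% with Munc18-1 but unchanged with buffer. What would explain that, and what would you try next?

Let's draw one dye on the Habc domain and the other on the SNARE motif. Closing syntaxin brings them together, while SNAP-25 binding favors separation.

What else could our dyes label? Syntaxin has native cysteines at 145, 271 and 272, so we should confirm these were replaced, as is usual, because selecting single pairs doesn't establish their positions. Mislabeling would blur the distances, but the same labeled material receives buffer or Munc18-1, so it wouldn't create the shift.

Could the discs, tether or added solution favor a compact state? Those are shared with the unchanged buffer control. Munc18-1 itself could brighten nearby Cy3, but that tends to lower apparent FRET, and is unlikely to move 40% of molecules into a distinct high state.

Our best reading is that Munc18-1 stabilizes closed or closed-like syntaxin. What we can't yet see is whether SNAP-25 stays bound, leaves, or was missing from some responding discs. Next we'd label SNAP-25 with a third color and follow its occupancy alongside FRET during a Munc18-1 titration, using syntaxin alone plus Munc18-1 as the closed reference. Retention during closure would support a ternary complex, while loss would support displacement. A binding-defective Munc18-1 mutant would test specificity.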